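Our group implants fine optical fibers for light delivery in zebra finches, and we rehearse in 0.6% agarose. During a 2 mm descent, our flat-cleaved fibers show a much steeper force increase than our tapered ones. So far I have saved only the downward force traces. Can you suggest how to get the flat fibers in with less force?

Image the dyed cracks and test for friction before modifying anything, because either could explain your traces. Fine points tend to open straight cracks at almost unchanging force, while flat ends can drive cones and compress agarose, giving slopes tens of times larger.

Film both fiber types, bare and lubricated, and record retraction. If cones persist, try sharpening. If pullout resistance is substantial, try lubrication, which can reduce peak force severalfold.

Check this on your fibers, since it extrapolates from thin shanks and labs' findings conflict. These crack modes remain unconfirmed in living brain.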